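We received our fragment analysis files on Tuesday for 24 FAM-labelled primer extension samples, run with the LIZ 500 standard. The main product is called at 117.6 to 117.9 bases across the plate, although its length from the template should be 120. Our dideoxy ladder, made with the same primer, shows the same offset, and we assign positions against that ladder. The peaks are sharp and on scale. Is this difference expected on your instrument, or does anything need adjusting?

Yes, an offset of two to three bases is expected in capillary electrophoresis, and nothing needs adjusting. The software reports mobility relative to the LIZ 500 fragments, which differ from your products in both dye and base composition, so called sizes are reproducible but rarely match the true length. A spread of 0.3 bases across 24 samples is good precision.

Your dideoxy ladder shares the primer, dye and sequence, so it is the right reference, and its matching offset confirms the explanation. Keep assigning positions against it and use LIZ to align the samples. The offset can vary with fragment length and run conditions, so include the ladder on each plate rather than applying a fixed correction.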